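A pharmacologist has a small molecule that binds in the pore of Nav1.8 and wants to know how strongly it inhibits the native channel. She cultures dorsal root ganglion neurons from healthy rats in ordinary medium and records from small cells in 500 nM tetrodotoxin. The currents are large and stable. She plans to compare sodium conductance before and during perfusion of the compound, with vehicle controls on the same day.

Resting neurons suit this experiment. They mislead when a treatment works by separating Nav1.8 from ankyrin-3, because that lowers conductance measurably only in sensitized or injured cells. Such treatments need cAMP stimulation just before recording in healthy cultures. This compound binds the pore, however, so it acts on channels already at the surface and needs no sensitization.

Proceed as planned. Record a baseline, perfuse the compound until the current settles, and wash it out. Calculate fractional inhibition as 1 − (conductance in compound/baseline conductance), using the vehicle cells to correct for rundown.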